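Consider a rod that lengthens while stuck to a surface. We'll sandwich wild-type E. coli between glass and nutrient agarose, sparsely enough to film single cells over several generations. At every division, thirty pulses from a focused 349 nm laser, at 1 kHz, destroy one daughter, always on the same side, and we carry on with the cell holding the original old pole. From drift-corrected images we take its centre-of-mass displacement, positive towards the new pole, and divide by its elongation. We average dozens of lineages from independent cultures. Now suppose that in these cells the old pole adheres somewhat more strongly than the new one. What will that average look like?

The signal begins as new wall inserted along the cylinder. That added length must emerge at one end or the other, or go into bending, which is slight in a short, isolated rod. If the old pole stays fixed, the centre advances by half the elongation, giving +0.5. A fixed new pole gives −0.5, and equal sliding gives zero. Unequal adhesion shifts the stationary point towards the old pole, while drag from the glass and agarose along the body tends to keep it nearer the middle.

At division, half the material passes to a sister that would ordinarily push against the survivor's new pole. Ablation removes that push, but although the sister's soluble contents disperse, her envelope may remain in the path of growth. Since it always lies on the same side, any resistance would lower the average systematically. To reverse the sign, it would have to exceed the adhesion difference over much of the cycle. However, a ruptured cell loses the turgor that made it stiff and stops elongating, so the advancing pole should usually pass over or beside the collapsed remnant. Some attenuation is more likely than reversal.

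Laser energy could also reach the survivor and damage its nearer pole. The focus is small compared with a daughter's length, and a millisecond between pulses lets heat dissipate over these distances, so continued normal growth would make this a minor concern. Finally, measuring within each cycle excludes the backward jump of the centre at division, which is merely a change in the object being tracked.

The average should therefore be positive but below +0.5, with the centre moving towards the new pole as the old pole slips less. Individual cycles will scatter, and some may be negative, but the bias should persist across generations. Its size reflects the balance of adhesion and drag, so it is not a direct ratio of the two poles' adhesive strengths.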